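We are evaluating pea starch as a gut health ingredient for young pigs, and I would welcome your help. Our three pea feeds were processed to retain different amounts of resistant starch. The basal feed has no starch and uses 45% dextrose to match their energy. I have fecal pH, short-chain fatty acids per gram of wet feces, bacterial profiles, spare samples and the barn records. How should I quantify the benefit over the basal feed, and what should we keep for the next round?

Data like these arise when a formulator removes resistant starch by swapping all the starch for sugar, which also introduces a large sugar load. In dogs, that can cause diarrhea, probably by drawing water into the intestine. Fecal pH rises, fatty acids can fall by more than half, and bacteria shift, so every starch diet appears beneficial. Reports are mixed and pigs may tolerate dextrose differently, so check your own animals.

1. Start with tolerance, which matters most. Tabulate stool scores, fecal dry matter, intake and weight change by feed. The canine target is 3.5–4 on a scale from 1 (liquid) to 5 (hard); use your barn's equivalent. Collected fecal mass misleads because liquid stool drains away.
2. Measure resistant starch in the finished feeds. Glucose-based assays can count dextrose as starch, and ground samples may not predict what reaches the colon.
3. Divide wet fatty acid concentrations by the fecal dry matter fraction. This removes dilution but cannot make a diarrheic control valid.
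4. Compare every pair of feeds. Similar pea feeds that all stand equally far from the basal feed cast suspicion on the basal feed.
5. Read diversity beside clinical signs, because Shannon diversity can rise during diarrhea.
6. If the basal feed caused diarrhea, report that as the likely source of the differences and analyze the tolerated feeds separately. If only one remains, the resistant starch effect cannot be determined. If stool records are missing, say that diarrhea remains a likely explanation. If stools were normal, the concern recedes.
7. Next round, keep several resistant starch levels and build the control from pregelatinized starch or the same recipe thoroughly extruded. Pilot it, since its tolerance is not guaranteed and no safe dextrose level is established.

Small differences among the pea feeds would not prove resistant starch ineffective, especially over a narrow range with processing varying too.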